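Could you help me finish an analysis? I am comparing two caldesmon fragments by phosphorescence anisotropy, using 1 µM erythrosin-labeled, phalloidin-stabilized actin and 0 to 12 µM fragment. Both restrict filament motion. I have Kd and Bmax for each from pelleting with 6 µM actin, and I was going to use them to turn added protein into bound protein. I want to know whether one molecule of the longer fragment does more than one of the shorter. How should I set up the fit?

Kd and Bmax from pelleting are apparent constants, so values obtained at 6 µM actin may not hold at 1 µM. One fragment can follow the prediction while its relative falls short. If true occupancy is half what you calculate, that fragment will look half as effective per molecule. Correct for ligand depletion, but do not expect that to reveal the shortfall.

Repeat the cosedimentation for both fragments at 1 µM actin, from 0 to 12 µM fragment, with your cuvette's label, phalloidin, buffer and temperature. Use six times the volume to preserve pellet size. Take v, the fragments bound per protomer, from these spins alone. Evidence for such failures is thin, so overlay your predictions to see whether either fragment is affected.

Next, convert initial and final anisotropies with θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))] and fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 describes bare actin. Report maximal restriction, θ0 − θsat, separately from n, the approximate protomers affected per molecule. Claim cooperativity only if the curve clearly beats a line, and check bundling by turbidity and interfilament FRET.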